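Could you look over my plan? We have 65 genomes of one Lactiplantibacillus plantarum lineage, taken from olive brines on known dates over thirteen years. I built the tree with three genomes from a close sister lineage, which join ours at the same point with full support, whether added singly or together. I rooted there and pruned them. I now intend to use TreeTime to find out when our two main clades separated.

Go ahead with TreeTime. The time to worry is when the root is unknown and gets chosen by root-to-tip regression, which disregards common descent and can put it on the wrong branch. I would then suggest BactDating, treedater or LSD to infer it alongside the dates.

Your sister lineage already supplies a well-supported outgroup root, and with the correct root TreeTime passes diagnostics about as often as those programs. Supply your rooted tree, alignment and dates, add `--keep-root` to preserve the placement, and check the clock fit as usual before reporting the split.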